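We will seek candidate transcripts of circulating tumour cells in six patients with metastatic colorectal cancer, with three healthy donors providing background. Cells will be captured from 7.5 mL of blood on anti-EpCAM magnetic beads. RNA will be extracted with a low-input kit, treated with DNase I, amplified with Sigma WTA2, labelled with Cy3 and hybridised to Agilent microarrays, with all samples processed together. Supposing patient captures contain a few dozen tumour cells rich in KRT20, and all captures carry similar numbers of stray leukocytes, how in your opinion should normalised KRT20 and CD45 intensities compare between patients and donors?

I start with the cells already on the beads, since any EpCAM-poor tumour cells lost earlier don't alter the supposition. A few dozen cells provide roughly a few hundred picograms of RNA, supplemented by the leukocytes. Could KRT20 vanish during extraction, DNase treatment and amplification? An abundant message should begin with thousands of copies, so even a 90% loss leaves hundreds. WTA2 will amplify transcripts unevenly, but its sequence bias should be broadly shared when I compare the same probe across samples. Donor leukocytes supply essentially no KRT20.

Next I wonder whether tumour RNA dilutes CD45 when equal amounts of product are hybridised and normalised. Halving the signal would require about as much tumour RNA as leukocyte RNA. With the hundreds to thousands of leukocytes that bead captures commonly retain, I would expect a smaller shift, although unusually clean captures could show more.

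I therefore expect KRT20 to be clearly higher in patients and near background in donors, with CD45 readily detected and broadly similar in both, perhaps slightly lower in patients. I would treat the KRT20 fold change as approximate, because its denominator is mostly array background.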